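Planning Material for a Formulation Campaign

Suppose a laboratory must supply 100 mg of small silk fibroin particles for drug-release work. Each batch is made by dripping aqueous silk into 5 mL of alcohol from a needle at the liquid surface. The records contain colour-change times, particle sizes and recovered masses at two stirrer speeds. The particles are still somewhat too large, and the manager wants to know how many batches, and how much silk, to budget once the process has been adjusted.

Most people would first turn up the stirrer, assume that mixing time falls in proportion, and budget from the existing yield. This can go wrong twice. Vigorous stirring can lose more than half of the silk particles otherwise recovered, and it leaves an equally strong control unused. A drop fall of a few centimetres can accelerate mixing roughly five to eight times, compared with three to five times for twice the rpm. Because slow stirring can cancel the gain from falling, the budget should wait until both have been mapped.

First, choose at least three heights above the liquid, such as 0, 1.75 and 3.5 cm, and pair each with three speeds, such as 200, 400 and 800 rpm. Clamp the needle for every run. This crossing is the essential step.

Second, light the flask from behind in a flat-walled water bath, which limits reflections. Acidify a solution of methyl red and thymol blue, and add a single drop containing equivalent base. Record at least four additions per pairing at 240 frames per second.

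Third, select a fixed image area and obtain the standard deviation of normalised green intensity frame by frame. Average the last ten frames to define the mixed state, and time the 95% approach to it. Treat pairings as unresolved when their difference lies within replicate variation.

Fourth, prepare real batches at the candidate settings and determine size, polydispersity and yield. Keep the needle wall shear rate, 32Q/(πd³), unchanged, where Q is flow rate and d is bore diameter, because shear can start silk assembling before it reaches the alcohol. A middling height and speed may serve better than the fastest pairing.

Finally, divide the required mass by the fractional yield at the chosen setting to obtain the silk needed, then divide by the silk fed per batch.

The quoted factors reflect one geometry and a stand-in liquid, and may not hold during sustained feeding. Only the laboratory's own measurements should enter the budget.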